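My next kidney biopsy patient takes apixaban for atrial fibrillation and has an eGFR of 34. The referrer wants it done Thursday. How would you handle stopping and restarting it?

I would give the last dose on Sunday evening, omit all six doses from Monday to Wednesday, and biopsy on Thursday with none that morning. Kidney biopsy carries a high bleeding risk, and although some protocols accept two days off, three is consistent with Society of Interventional Radiology guidance at this level of renal function. Do not bridge with heparin, which adds bleeding without clear benefit in atrial fibrillation.

Calculate Cockcroft-Gault clearance from a fresh creatinine, since eGFR can mislead. If clearance is below 30, function is falling, or the last dose is uncertain, check an apixaban-calibrated anti-Xa level and proceed if it is below about 30 ng/mL. A normal INR or aPTT does not exclude residual drug. If the patient has taken doses since Monday, move the date unless the level is reassuring. If it cannot wait, discuss transjugular biopsy for parenchymal disease.

Ask about stroke, TIA or venous thromboembolism in the past three months, cardioversion in the past four weeks, or recent ablation. Any of these favors deferring, or agreeing a plan with cardiology or hematology. Check for antiplatelets and NSAIDs too. On the day, I would want blood pressure below about 140/90, platelets ideally above 100 × 10⁹/L, a baseline hemoglobin, and a group and screen. Book a morning slot and observe for at least six to eight hours, with a low threshold for an overnight stay.

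Restart at the usual dose 48 to 72 hours afterward, so Saturday or Sunday, provided hemoglobin is stable and there is no visible hematuria or significant hematoma. I would choose Sunday unless stroke risk is high, because full anticoagulation returns within hours. If there is bleeding, keep holding and image, using CT angiography if the patient is unstable.

Since the restart falls on a weekend, arrange the blood count and name who gives the go-ahead beforehand. Give the patient written dates and instructions to seek emergency care for flank pain, hematuria, faintness or stroke symptoms.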